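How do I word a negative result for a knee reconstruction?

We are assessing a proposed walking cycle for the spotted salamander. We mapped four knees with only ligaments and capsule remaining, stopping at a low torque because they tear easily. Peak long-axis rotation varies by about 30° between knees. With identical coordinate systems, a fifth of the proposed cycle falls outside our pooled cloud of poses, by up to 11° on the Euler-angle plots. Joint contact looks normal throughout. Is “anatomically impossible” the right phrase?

No, because a salamander's real steps could fail that test too. An 11° gap is modest beside knees that differ by 30°, and a torque chosen to protect tissue may stop short of positions used in life. Direct evidence is scarce, and the causes of such gaps remain unsettled.

Euler plots distort distance, so first convert the poses to rotation matrices. For each outlying pose P, minimise arccos((trace(PᵀQ) − 1)/2) over all measured poses Q. Next, score each knee against the remaining three in the same way. This shows how “impossible” a real knee can look. It won't expose margins you missed in every specimen, so review the point density and torque records there.

If the distances are comparable, try: “The proposed cycle lies up to X° outside the poses sampled after dissection. Living joints can exceed such samples, so this does not rule it out.” Show how the outlying fraction changes when the boundary is relaxed.

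A firmer verdict needs knee poses recorded throughout the stride in live animals, ideally with two X-ray views.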